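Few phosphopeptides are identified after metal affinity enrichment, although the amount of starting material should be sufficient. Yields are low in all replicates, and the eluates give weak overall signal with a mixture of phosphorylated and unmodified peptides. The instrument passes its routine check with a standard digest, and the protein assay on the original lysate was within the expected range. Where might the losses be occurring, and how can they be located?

The likeliest losses are in the enrichment or the cleanup around it. Weak total signal suggests that little peptide is reaching the instrument, whereas poor selectivity alone would usually give abundant unmodified peptides. The lysate assay says nothing about recovery after that point.

1. Peptide may be lost before enrichment, during precipitation, digestion or desalting. Measure peptide immediately before loading and run a small aliquot. If it is low or poorly digested, fix that step, checking that samples are below pH 3 before C18.

2. Binding may be poor. EDTA, phosphate and nucleic acids interfere, and old resin can lose its metal. Desalt thoroughly, use fresh or recharged resin at the recommended ratio, and load in 80% acetonitrile with 0.1% TFA for Fe-IMAC.

3. Elution may be incomplete. Use fresh 1% ammonia, around pH 11, elute twice and acidify immediately. Residual acidic wash can neutralise a small elution volume, so remove it fully.

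4. The final cleanup may lose hydrophilic phosphopeptides. Load C18 in aqueous TFA without organic, wash sparingly and use low-binding tubes. Metal surfaces in the LC can also retain phosphopeptides while a standard digest looks normal, which adding citrate to the sample can reduce.

5. Phosphates may have been removed during lysis. This becomes likelier if spiked standards recover well. Lyse rapidly in hot denaturant or with phosphatase inhibitors.

To locate the loss in one experiment, add a phosphopeptide standard or casein digest to parallel aliquots before desalting, before enrichment and after elution. Also enrich it alone in clean buffer, and inject it directly as the reference. The interval over which recovery drops identifies the step. Good recovery in buffer but poor recovery in sample indicates interference, while a poor direct injection implicates the LC.

Keep every flow-through and wash, since re-enriching these on fresh resin can both reveal and rescue missed material. If clean standards still fail, switch resin lot or try TiO2.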